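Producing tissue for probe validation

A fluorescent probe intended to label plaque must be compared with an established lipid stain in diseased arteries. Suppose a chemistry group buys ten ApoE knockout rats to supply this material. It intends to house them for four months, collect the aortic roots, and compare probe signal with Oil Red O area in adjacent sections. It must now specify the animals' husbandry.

Keep the donors on chow, or use a moderately enriched feed only after a few knockouts have survived at least four closely monitored weeks on it. Trying to maximize plaque with a Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid) can cost every donor within two weeks. Death comes suddenly, seemingly from fluid in the lungs, although normal rats withstand months of this feed. Chow alone yields mild root lesions by six months of age. Reports are limited and conflicting, so confirm tolerance in the line you have bought.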